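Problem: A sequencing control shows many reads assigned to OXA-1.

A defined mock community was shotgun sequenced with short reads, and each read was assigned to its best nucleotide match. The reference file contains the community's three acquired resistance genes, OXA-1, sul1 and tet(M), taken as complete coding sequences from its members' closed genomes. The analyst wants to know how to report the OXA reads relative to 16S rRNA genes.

Renaming these reads OXA-4, or withholding the allele name pending assembly, would be a mistake here.

Best-hit labels mislead when nearly identical references compete for reads, particularly when a database lists fragments of one allele under separate names. CARD v3.1.4 does this with OXA-33 and OXA-140, which are shortened versions of OXA-4. Hits to such entries must be traced to the full-length allele and confirmed by assembly.

This search used three complete, unrelated genes from the very genomes in the control. There are no partial duplicates or sister alleles to divide the reads, and the closed genomes have already established that the allele is OXA-1. The ordinary best-hit count is appropriate.

Apply your normal identity and alignment length thresholds, and count each passing read once. Count 16S reads from the same library with your usual 16S search, then calculate:

Copies per 16S rRNA gene = (OXA-1 reads / OXA-1 length) / (16S reads / 16S length).

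Report the value as OXA-1, and compare it with the ratio expected from the community's composition, as for any control.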